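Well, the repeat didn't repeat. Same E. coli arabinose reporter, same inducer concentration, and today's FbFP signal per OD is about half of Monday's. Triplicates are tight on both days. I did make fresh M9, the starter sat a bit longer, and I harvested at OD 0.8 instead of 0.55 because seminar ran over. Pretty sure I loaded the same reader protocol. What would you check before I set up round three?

My first suspect is the later harvest, since signal per OD can fall as growth slows or inducer runs out. Tight triplicates won't catch differences between days. I'd check these:

- Compare gain, blanks and raw counts in both reader files first, since it takes two minutes. Automatic gain can change within one protocol.
- Check the genotype. An Ara+ strain consumes arabinose, so harvest earlier or use an araBAD deletion strain.
- Check the new M9 recipe, especially for glucose, which represses the promoter, or omitted supplements.
- Check which FbFP you have. Strongly expressed EcFbFP or PpFbFP can fade in M9 despite steady transcription, partly through degradation.

For round three, split one fresh starter between old M9, if any remains, and new. Match Monday's induction OD, fix the gain, and read both at OD 0.55 and 0.8 alongside uninduced controls. That separates medium from timing. If it's timing, compare with a matched YFP reporter aerobically before blaming the promoter. If everything matches Monday, suspect the older starter.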